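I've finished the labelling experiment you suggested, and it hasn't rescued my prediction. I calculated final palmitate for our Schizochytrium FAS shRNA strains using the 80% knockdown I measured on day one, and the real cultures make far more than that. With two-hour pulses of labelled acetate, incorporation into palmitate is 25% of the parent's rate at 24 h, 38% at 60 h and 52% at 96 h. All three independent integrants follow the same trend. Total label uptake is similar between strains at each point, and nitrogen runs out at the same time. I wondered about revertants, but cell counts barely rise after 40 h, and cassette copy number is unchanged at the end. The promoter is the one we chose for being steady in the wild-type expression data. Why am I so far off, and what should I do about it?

Your calculation assumed a constant 80% knockdown, but your labelling shows suppression of palmitate synthesis fading from 75% to 62% to 48%. Most lipid is made late, when your strains are running at roughly two to two and a half times the rate you assumed.

My best bet is that the silencing itself is fading. It tends to in Schizochytrium even with a steady promoter, possibly because this host lacks an RNA-dependent RNA polymerase (RdRP) to amplify the signal. Alternatively, the cassette's output drops after nitrogen runs out, FAS transcription outruns the shRNA, or the silencing machinery slows in starved cells. Revertants are very unlikely with so little division, unchanged copy number and three integrants agreeing.

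First, redo the prediction by multiplying the parent's palmitate gain in each interval by your interpolated relative rate, then summing. That shows how much of the gap is explained.

Then measure FAS mRNA in the parent and knockdowns, and the mature guide by stem-loop RT-qPCR, at 24, 60 and 96 h. Normalise per cell with a spike-in, since reference genes shift during starvation.

If mRNA knockdown fades and you need it sustained, add the Schizosaccharomyces pombe RdRP. Recovery may be partial, so compare the same construct with and without it over the whole run, using three transformants each. A falling guide alone doesn't implicate the promoter, so try one active under nitrogen starvation only if the hairpin precursor falls too. If the guide holds while FAS mRNA climbs, add a stronger or second hairpin. If mRNA knockdown stays near 80%, the remaining enzyme is carrying more flux than transcript levels suggest. In that case, or if neither RdRP nor extra hairpin helps, weaken the native FAS promoter.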